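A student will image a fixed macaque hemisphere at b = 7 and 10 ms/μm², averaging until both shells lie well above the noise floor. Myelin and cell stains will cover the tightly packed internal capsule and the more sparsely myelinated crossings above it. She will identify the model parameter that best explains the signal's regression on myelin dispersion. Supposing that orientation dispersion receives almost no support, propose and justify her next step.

**Model answer.** Noise-floor bias is the natural concern at high b, but her signals will be well clear of it.

The important feature is that her chosen variable changes alongside another that also affects the measurement. Any ranking built on it then reflects both. Bacterial surfactant halos illustrate the danger: a strain with highly active extract can rank low, probably because halo width also rewards molecules that travel far.

Here the ranking is of model parameters, and the extra influence is myelin density, which drops as dispersion rises. She risks rejecting a real correspondence between histological and modelled dispersion.

Both greater dispersion and fewer axons reduce anisotropy, but only the latter moves the spherical mean. Even a slight contribution from density can thus hand a confident victory to extra-axonal space replacing axons. She should enter both stains' densities and dispersions, centred, into a single regression with an intercept. She should then repeat the scoring and plot the measured pattern against the winner's prediction, expecting negligible mean changes for pure dispersion.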